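In myoblasts that must fuse into myotubes, transfecting in suspension with a polymer reagent can impair differentiation even when the manufacturer recommends it, leaving many rounded cells and only a few small, weakly expressing myotubes. This happens in C2C12 cells given a myosin fragment plasmid with GenJet, although the evidence for poor differentiation is visual only.

The cause is unknown. The polymer may stress detached cells, or detachment and replating alone may leave too few healthy cells in contact to fuse. Low expression may follow from poor differentiation, since this myosin needs muscle chaperones to fold. Using two-thirds more cells does not solve the problem.

Transfect attached myoblasts instead; about 95% confluence works. For each 35 mm dish, mix 2 µg DNA with 8 µL of this reagent in 200 µL serum-free DMEM and leave for 15 minutes at room temperature. Replace the culture medium with a separate 200 µL of serum-free DMEM, add the complexes, and incubate for 20 minutes at 37 °C. Keep that extra volume: without it, expression is lower, probably because the cells are poorly covered. Doubling the dose or exposure brings no clear gain. This method gives myotubes with much better expression than suspension does. Expect roughly a quarter less protein than with optimized JetPrime transfection, at under a third of the reagent cost per unit of protein.

One workable way to continue is to add 2 mL warm growth medium for 3.5 hours, rinse with DPBS, and switch to DMEM with 2% horse serum, 1 µM insulin, 25 mM HEPES and 1% each of GlutaMAX, nonessential amino acids and antibiotic-antimycotic. Change this daily. Harvest on day 7, when expression of this construct begins to level off. The method also scales to 60 mm dishes.

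In any system, myoblasts must be healthy and in contact to fuse, and the transfection solution must cover the cells. The failure in suspension shouldn't be assumed for other reagents or cell stocks, but transfecting attached cells costs almost nothing extra, whereas failed differentiation costs a week.

If your workflow needs suspension, compare it with attached transfection and with cells replated without complexes, scoring fusion and expression on day 7. If both replated groups fuse poorly while attached cells fuse, suspect handling. If only the transfected suspension cells fail, suspect the complexes and try a lower dose.

Suspension transfection remains appropriate for suspension-adapted HEK293 or CHO cells, and poor fusion is irrelevant when you assay undifferentiated myoblasts. Keep a suspension protocol that already works. Otherwise, when you need myotubes, start with attached, nearly confluent myoblasts and keep them well covered, using about 400 µL per 35 mm dish for this recipe.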